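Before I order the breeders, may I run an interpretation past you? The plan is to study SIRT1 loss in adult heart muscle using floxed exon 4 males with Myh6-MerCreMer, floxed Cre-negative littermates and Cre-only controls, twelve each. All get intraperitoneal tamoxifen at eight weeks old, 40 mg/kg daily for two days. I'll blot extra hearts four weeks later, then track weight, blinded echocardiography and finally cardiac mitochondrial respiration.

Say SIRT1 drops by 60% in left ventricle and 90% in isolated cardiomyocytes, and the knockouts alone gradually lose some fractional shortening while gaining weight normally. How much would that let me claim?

Starting with the blots, those two numbers fit together well. The ventricle includes fibroblasts, endothelium and other cells that keep their SIRT1, so a 60% fall in tissue alongside 90% in isolated myocytes is what efficient, targeted deletion should look like.

The tamoxifen goes everywhere, so I do ask myself whether you could also be deleting in liver or skeletal muscle and seeing a secondary effect on the heart. But tamoxifen only activates Cre where the protein is already made, and the Myh6 promoter is strongly restricted to cardiac muscle. The leakiness people associate with this line is a little recombination without tamoxifen, still within cardiomyocytes. To explain your result, you would need extensive deletion in another organ, causing enough systemic disturbance to weaken the heart. That is implausible with this driver, and normal weight gain gives no hint of it either.

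Then there is the induction itself, since activated Cre can depress cardiac function. Your Cre-only animals get the same dose, and in your scenario they hold their fractional shortening, as do the floxed Cre-negative littermates. That accounts for Cre, tamoxifen and the floxed allele. A gradual decline in the knockouts alone, measured blind, is then most simply explained by the deletion.

As for how far it reaches, fractional shortening tells you about systolic function, so a modest drop wouldn't amount to heart failure. If respiration also falls, you could report an accompanying mitochondrial defect, though not yet that it causes the decline.

So you could claim that losing SIRT1 from adult cardiomyocytes causes a progressive reduction in left ventricular systolic function in male mice, meaning that these cells need it to maintain normal contraction under baseline conditions. I'd order the breeders.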